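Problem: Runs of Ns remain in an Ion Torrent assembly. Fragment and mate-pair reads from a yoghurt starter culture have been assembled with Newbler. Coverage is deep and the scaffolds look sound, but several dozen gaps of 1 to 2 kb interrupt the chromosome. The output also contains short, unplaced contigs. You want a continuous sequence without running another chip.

Search each flank's gap-facing 1,000 bases against all contigs with BLASTN, on both strands. Accept correctly oriented hits extending into the gap, starting at over 95% identity and E below 1e-10 on the aligned segment alone. Keep high-depth contigs even when their tips mismatch: a collapsed repeat can end in one locus's flank, so end-to-end matching rejects its other true placements. Inspect each alignment, since no tip-length limit is established. Trim the disagreeing tip, retain the unique flank, and merge, counting the overlap once. Simple concatenation can duplicate hundreds of bases.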